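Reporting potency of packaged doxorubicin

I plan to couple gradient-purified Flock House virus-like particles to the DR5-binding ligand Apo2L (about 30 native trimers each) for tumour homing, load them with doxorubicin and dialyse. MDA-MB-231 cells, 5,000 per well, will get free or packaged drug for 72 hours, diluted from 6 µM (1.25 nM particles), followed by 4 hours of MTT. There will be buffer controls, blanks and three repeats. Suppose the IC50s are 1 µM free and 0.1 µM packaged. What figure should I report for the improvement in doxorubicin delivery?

The IC50 ratio is ten, but it measures delivery only if doxorubicin does all the killing in both arms. The capsid itself is unlikely to contribute much, since it does not replicate and is present at only about 21 pM at the packaged IC50.

The ligand is a different matter. Apo2L is TRAIL, and DR5 is a death receptor. Thirty trimers per particle gives about 0.6 nM trimer at that IC50, roughly 40 ng/mL. This is within the range that kills MDA-MB-231 cells, which are TRAIL-sensitive. Displaying many trimers together promotes receptor clustering and can increase potency considerably, while doxorubicin further sensitises cells to this pathway. The ligand could therefore account for much or all of the shift. Neither buffer controls nor blanks remove its contribution, and MTT cannot identify the cause of death.

No figure for improved delivery can be reported from these data. The supportable statement is that the Apo2L-doxorubicin formulation has a tenfold lower IC50 in doxorubicin equivalents, probably owing substantially to death-receptor signalling. Separating the effects requires drug-free Apo2L particles, alone and with free doxorubicin, at matched doses. A delivery figure should come from measuring intracellular doxorubicin at an early time, before appreciable death.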